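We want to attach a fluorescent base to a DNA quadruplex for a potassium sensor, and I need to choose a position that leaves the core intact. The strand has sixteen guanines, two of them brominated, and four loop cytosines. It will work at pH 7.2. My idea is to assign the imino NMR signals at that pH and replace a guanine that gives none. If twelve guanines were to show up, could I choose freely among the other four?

Not yet, because those four could be an entire quartet. In a bromoguanine-substituted fold called AQU, the outer quartet beneath four loop cytosines shows no imino signal from about pH 6.5 to 8. If your strand behaves similarly, your rule would put the dye straight into the core. Look for those protons in acid before ordering anything.

Start with a sample in which your sensor's fold dominates. Record a 1D spectrum at pH 7.2 and 25 °C, noting the aromatic pattern and the share of any minor conformer.

Add dilute acid to that same sample in small portions, and repeat the spectrum about every half unit down to pH 4. Don't stop at 6, where AQU's signal is still broad. Above all, don't reanneal, or you may end up studying a different mixture from the one in your sensor. Cooling is no dependable shortcut, as AQU's loops keep moving even below freezing.

Check that the original H8 peaks persist in the same proportions, allowing for some drift or sharpening. Then find the spectrum with the greatest imino intensity. Measure your conformer's whole Hoogsteen imino area, A, and its area for a single proton, a. The quartet count is A/(4a). Use areas, since four returning protons may arrive as one lump.

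Identify any recovered signal through H1–H8 NOEs, with nitrogen-15 and carbon-13 labels at the candidate residues. Loop and tail iminos can also emerge in acid, and you need to tell them apart from a quartet.

If a second set of aromatic peaks develops, suspect refolding and locate the four guanines with labels and NOEs at pH 7.2 before choosing. If nothing changes, or only loop and tail signals appear, keep three quartets and try your candidates. If the count rises to four confirmed quartets, leave all sixteen guanines alone and put the dye at a strand end away from the cytosine cap.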